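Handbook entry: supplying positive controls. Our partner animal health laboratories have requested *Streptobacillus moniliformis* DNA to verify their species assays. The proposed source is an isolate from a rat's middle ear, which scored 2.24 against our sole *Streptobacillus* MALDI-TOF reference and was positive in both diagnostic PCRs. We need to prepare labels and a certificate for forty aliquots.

1. Label the material "*Streptobacillus* sp." and hold the certificate. A sister species missing from the library can pass 2.0 and both PCRs, even when distant relatives fail.
2. Compare near-complete 16S and a *groEL*–*recA*–*gyrB* tree with type strains and confirmed isolates. Certify only within the species cluster, because every recipient inherits your label.
3. Settle doubts by two-way average nucleotide identity, requiring 95–96% or more.
4. Challenge our assays with a confirmed sister species, since evidence for this error is limited and varies between laboratories.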